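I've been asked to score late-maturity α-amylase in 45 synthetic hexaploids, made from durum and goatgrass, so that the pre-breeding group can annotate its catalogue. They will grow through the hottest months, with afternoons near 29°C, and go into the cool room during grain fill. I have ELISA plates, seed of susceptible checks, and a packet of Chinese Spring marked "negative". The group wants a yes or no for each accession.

That packet won't do for the threshold. Chinese Spring's resistance comes from LMA-1 on 7B, and warmth followed by chilling can turn such tall wheats positive, which would let susceptible synthetics pass. I'll add replicated Hartog and Janz, chilled and unchilled. Provided chilling barely moves them and the susceptible checks read clearly higher, I'll use their chilled mean log optical density plus three standard deviations. Otherwise I'll rerun. Reports from other labs conflict, and synthetics may behave differently, so I'll validate that threshold here and grow Chinese Spring both ways to see whether it rises.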